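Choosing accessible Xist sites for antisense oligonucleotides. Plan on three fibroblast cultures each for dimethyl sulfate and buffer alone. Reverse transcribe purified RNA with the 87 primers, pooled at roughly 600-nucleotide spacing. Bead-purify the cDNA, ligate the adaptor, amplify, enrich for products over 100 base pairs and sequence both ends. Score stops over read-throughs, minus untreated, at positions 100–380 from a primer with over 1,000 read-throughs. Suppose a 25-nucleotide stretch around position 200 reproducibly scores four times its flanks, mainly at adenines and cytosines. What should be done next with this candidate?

Let's start with what we actually count, which is the end of a cDNA. A methylated adenine or cytosine produces one, but so does a broken RNA, a stubborn hairpin or a downstream primer blocking the enzyme. If our stretch were not accessible, could those give us this peak? Natural stalls, breaks and primer collisions should also appear in the buffer samples and be subtracted, and they have little reason to give treatment-dependent stops mainly at As and Cs. With primers about 600 nucleotides apart, position 200 is also well clear of the next intended binding site.

Next we ask whether library preparation could make a bump. Bead purification and size enrichment lose short products, while long ones amplify less well. But we are well inside the 100–380 window, and those biases change gradually with length. They would hardly raise 25 nucleotides fourfold above both flanks. Ligation preferences can exaggerate single positions, but are unlikely to build the whole patch. We should glance at the individual As and Cs in the flanks, since a G- and U-rich flank would score low even if unpaired.

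Finally, a small methylating agent can reach bases that an oligonucleotide cannot, particularly in a protein-coated RNA, and it tells us little about the Gs and Us. That could affect potency, but a reactive stretch long enough to hold an entire oligonucleotide is a good place to try.

So we take this candidate forward. We check that its sequence is unique, including against Xist's repeats, and tile three or four 16–20-nucleotide antisense oligonucleotides across it. For knockdown we use RNase H gapmers, which work in the nucleus. We test a dose series in the fibroblasts alongside mismatch controls and an oligonucleotide against a poorly reactive flank, then measure Xist at about 24–48 hours by RT-qPCR away from the binding site and by RNA FISH.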